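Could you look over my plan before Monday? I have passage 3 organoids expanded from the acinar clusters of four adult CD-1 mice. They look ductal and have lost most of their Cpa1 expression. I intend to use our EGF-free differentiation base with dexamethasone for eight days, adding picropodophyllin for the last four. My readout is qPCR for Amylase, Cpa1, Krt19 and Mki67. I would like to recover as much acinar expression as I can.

Move both drugs into days 0–4, and then take both away. They trigger redifferentiation early but hinder maturation afterward, so your schedule would dampen the late enzyme rise.

Use 10 µM dexamethasone with 0.2 µM picropodophyllin on Monday and Wednesday. On Friday and Sunday, replace the medium completely with base containing neither. Harvest on Tuesday, day 8.

Include base-only and continuously treated wells from each mouse, since the size of the benefit is uncertain. Rank conditions by Amylase and Cpa1, because Krt19 and Mki67 look reassuring even under continuous exposure.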